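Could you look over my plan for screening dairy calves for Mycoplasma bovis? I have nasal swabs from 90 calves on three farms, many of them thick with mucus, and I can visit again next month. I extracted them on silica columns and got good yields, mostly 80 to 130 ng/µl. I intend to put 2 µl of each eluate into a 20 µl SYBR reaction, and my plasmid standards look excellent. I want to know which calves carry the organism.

Add a second well for every calf, containing a 1:10 dilution. Columns can leave mucus-rich extracts inhibitory enough to silence a true positive, which clean plasmid standards cannot reveal. Your roughly 200 ng per reaction is a warning, though not a validated cutoff. Dilution costs about 3.3 cycles but can recover far more, so you may find several times as many positives.

Score a calf positive if either well amplifies with the correct melt peak. Subtract neat Cq from diluted Cq, and read values well below 3.3 as inhibition. Choose your routine template by counting calves detected only after dilution against those detected only neat. Confirm a subset, negatives included, by conventional PCR and sequencing.

Next month, swab the nasopharynx. I would expect more target, less background DNA and less inhibition there, whereas nasal swabs may miss most carriers even after dilution.

This advice rests on limited evidence from sheep, so let your paired wells decide. If the gap stays near 3.3 and no calves are rescued, stay with neat DNA.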